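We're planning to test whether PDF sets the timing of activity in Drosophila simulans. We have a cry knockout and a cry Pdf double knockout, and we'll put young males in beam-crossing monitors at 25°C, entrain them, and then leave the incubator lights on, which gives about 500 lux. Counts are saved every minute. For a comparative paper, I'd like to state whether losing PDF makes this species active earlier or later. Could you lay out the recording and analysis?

Record both genotypes at more than one light intensity before choosing between "earlier" and "later." In D. melanogaster lacking CRY and PDF, the activity peak in constant light can trail cry controls by about six hours in dim light and appear to lead them by as much in bright light. The controls barely move, so they give no warning. That is not established for simulans, but it is good reason to check.

1. Put both knockouts on the same genetic background.
2. Set up 30 and 1,000 lux alongside your usual 500, using the same kind of lamp. Measure lux and irradiance at the tubes.
3. Load about 30 young males per genotype at each level, and run them side by side at 25°C.
4. Give five or six days of 12:12 light-dark, followed by nine days of constant light.
5. Fit a cosine to each fly's activity on the second day of constant light and take its peak time. Measuring early protects you if the rhythms fade.
6. Plot the peaks around a 24-hour circle. Take the circular mean where they cluster, and assign no phase to a scattered group.
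7. At each level, subtract the cry mean from the double-knockout mean and wrap it as ((difference + 12) mod 24) − 12. Positive means later, and a value near twelve hours has no clear direction.
8. Report rhythmicity and period from days three to nine.

If the genotype difference holds across the levels, state its direction for 30 to 1,000 lux. If it changes, add levels such as 100 and 300 lux, and give the paper a separate difference in activity timing for each intensity.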